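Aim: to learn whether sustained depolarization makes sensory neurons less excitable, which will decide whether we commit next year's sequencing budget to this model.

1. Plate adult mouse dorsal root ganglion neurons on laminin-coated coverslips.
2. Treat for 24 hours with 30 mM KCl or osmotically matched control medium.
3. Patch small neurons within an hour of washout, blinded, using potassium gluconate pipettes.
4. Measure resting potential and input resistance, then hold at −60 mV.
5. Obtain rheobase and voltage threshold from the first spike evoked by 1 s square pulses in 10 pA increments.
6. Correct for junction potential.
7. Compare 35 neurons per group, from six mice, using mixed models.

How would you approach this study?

Rheobase and voltage threshold describe how hard it is to evoke one spike. Excitability also includes how many spikes follow, which is how sensory neurons encode stimulus strength. The design therefore needs examining both for false differences and for real ones it could miss.

Several sources of false differences are already handled. The control medium accounts for osmolarity, and residual potassium should clear within minutes of perfusion. Holding at −60 mV removes differences in starting voltage, while the earlier measurements preserve information about resting potential and leak. Junction potential is corrected and common to both groups. Recovery after washout could shrink an effect, but adaptation built over 24 hours is likely to persist substantially through the first hour.

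The harder problem is stopping at the first spike. At the onset of a square pulse, a small sensory neuron can have enough sodium current in reserve to fire almost normally, even after losing some of it. Continued firing depends on sodium channel recovery and on slowly developing potassium currents, either of which could adapt with little change in rheobase. For illustration, a control neuron might fire ten spikes at twice rheobase and a treated neuron only one, yet both could give identical values in this protocol. A null result would then look the same whether adaptation was absent or substantial, and the model could be dropped wrongly. Current ramps could reveal accommodation too, but extending the existing pulses tests sustained firing more directly and adds only a few minutes per cell.

The study should proceed with one change: continue the 1 s steps beyond the first spike, to roughly three or four times rheobase, and analyse spike count against injected current as a primary outcome alongside rheobase. Whether adaptation takes this form is uncertain, but the risk of missing it is clearly large enough to address before committing the budget.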